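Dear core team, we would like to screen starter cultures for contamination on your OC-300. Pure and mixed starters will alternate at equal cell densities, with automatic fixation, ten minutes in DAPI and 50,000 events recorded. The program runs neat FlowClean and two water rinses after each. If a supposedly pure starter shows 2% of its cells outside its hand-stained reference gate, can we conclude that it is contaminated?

Dear colleague, your samples would take turns in one fluid path, so each can inherit both material from its predecessor and whatever was used to wash that material away. The first adds things that don't belong, and the second can change the things that do.

Either could give you that 2%. Cells from the mixed starter will turn up in the pure one, since undiluted FlowClean clears them little better than water. It can also distort DAPI patterns, probably because traces of its protease and detergent remain during staining. If your strains are susceptible, legitimate cells could move outside the gate. You might discard a perfectly good starter.

We suggest 1% FlowClean in ultrapure water through the whole path, followed by two ultrapure rinses. Don't settle for 10%, which can distort patterns too. Check that a known pure culture stays in its gate with this wash.

Carryover will still be around 1–4%, and 0.1% is out of reach. To measure yours, alternate the mixed starter with water for about ten pairs, and express each blank's concentration as a percentage of the preceding sample's. Before calling any signal in that range contamination, stain a fresh aliquot by hand and read it after a clean blank.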